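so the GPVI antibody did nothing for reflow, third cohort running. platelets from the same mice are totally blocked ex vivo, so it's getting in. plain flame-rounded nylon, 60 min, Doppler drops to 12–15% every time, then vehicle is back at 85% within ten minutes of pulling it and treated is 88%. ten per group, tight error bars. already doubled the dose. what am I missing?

Most likely your model has no reflow deficit for the antibody to fix. Bare nylon occludes mainly mechanically, and with vehicle back at 85%, you're at the ceiling. More antibody or more mice won't help.

I'd coat the filament with collagen, which activates platelets, to encourage thrombosis that outlasts withdrawal. After blunting and disinfecting, dip it repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry. Aim for about 5 µg each, weighing a batch on a microbalance before and after. Recheck tip diameter and avoid heparin.

This isn't widely validated, so first pilot coated against bare filaments in vehicle mice, keeping your 60 minute occlusion and recording for another hour. Only test the antibody once controls show a reproducible deficit, say flow at 50–60% of baseline or lower. Return to the original dose, with an isotype control and platelet counts. Use less collagen if mortality is excessive, and never exclude for poor reflow alone, since that's your outcome.

You could still be missing an effect downstream. Doppler averages a small patch of cortex and can look normal despite stalled capillaries or poor striatal perfusion, and ten minutes is too early for a secondary decline. GPVI blockade can also reduce infarcts through inflammatory mechanisms without changing bulk flow, so check any infarct volumes and scores you already have. Stain leftover tissue for platelets and fibrin(ogen) too.

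In the pilot, run four or five vehicle mice per time point, plus shams, and measure capillary perfusion at about 2 and 24 hours. Inject fluorescent lectin intravenously a few minutes before collection, counterstain for CD31, and compare the fraction of perfused vessels between hemispheres in both cortex and striatum. If there's a clear deficit with platelets in the blocked vessels, make that an endpoint.

If flow still recovers and the capillaries are open, check collagen activity and load. Then pilot 90 minutes of occlusion, watching mortality, or use aged or hyperglycemic mice, which tend to reperfuse worse. Switching to silicone filaments is unlikely to help, since your occlusions are already deep and consistent.

If your real question is clot dissolution or reocclusion, ferric chloride on the distal MCA gives platelet-rich thrombi, while thrombin injection suits testing the antibody as an add-on to tPA. Keep these three cohorts as a narrow negative result: GPVI blockade doesn't measurably change early cortical reflow when it's already nearly complete.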